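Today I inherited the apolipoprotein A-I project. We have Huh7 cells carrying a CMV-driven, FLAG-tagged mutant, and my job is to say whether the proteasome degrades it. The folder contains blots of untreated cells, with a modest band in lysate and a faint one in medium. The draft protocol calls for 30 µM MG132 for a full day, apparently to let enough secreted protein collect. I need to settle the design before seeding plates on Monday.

What would this blot actually tell me? Cellular protein is roughly t × m / (d + s), with m for mRNA and t, d and s for the translation, degradation and secretion rate constants. I want to learn about d, but the drug may also change m. A viral promoter is no protection here. A day of high-dose MG132 can deplete the transcript enough to weaken both my bands severalfold, particularly if most protein leaves by secretion and blocking degradation gains little.

So my priority is RNA from every condition I blot. I will treat it with DNase and include controls without reverse transcriptase, because the construct itself would amplify. I will check that reference genes stay stable at equal RNA input. ΔCt is transgene Ct minus reference Ct, ΔΔCt is treated minus vehicle, and the fold change is 2^(−ΔΔCt).

The draft dose has to wait. I will first try 1, 3 and 10 µM for 2, 4 and 8 hours, each with matched vehicle, and keep the gentlest condition that builds up polyubiquitin without costing viability or transcript. If the medium band is too faint, I will concentrate the medium before considering a longer incubation.

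I will quantify the insoluble pellet along with lysate and medium, in case the mutant simply moves. Then I will put protein and RNA fold changes side by side. If both are down, I cannot say yes or no, and I will follow turnover in a short chase.

I also need GFP in the same vector. If its mRNA drops too, I will suspect a promoter-level or global effect. I would not invoke NF-κB without examining IκBα and nuclear p65.

Finally, I will repeat with epoxomicin. Slower loss with both drugs in viable cells would support proteasomal degradation.

These are precautions based on sparse evidence that does not exclude toxicity. CMV output rises with MG132 in some cells, so my own measurements must decide.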